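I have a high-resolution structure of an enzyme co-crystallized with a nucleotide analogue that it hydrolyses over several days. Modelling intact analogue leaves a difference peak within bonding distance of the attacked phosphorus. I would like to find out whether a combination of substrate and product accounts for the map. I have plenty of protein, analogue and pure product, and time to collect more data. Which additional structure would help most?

Solve the same co-crystals after they have finished reacting. Add no more analogue, and confirm that leaving-group density has disappeared while the product remains well defined. Build that phosphate from omit density and use it in your mixture. It can preserve the geometry left by inversion, even once metal and leaving group are no longer visible. Supplying pure product can give a relaxed pose that misses your peak and falsely suggests pentacovalent phosphorus. How widely this happens is unknown, so overlay a product soak too. If they match, either serves.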